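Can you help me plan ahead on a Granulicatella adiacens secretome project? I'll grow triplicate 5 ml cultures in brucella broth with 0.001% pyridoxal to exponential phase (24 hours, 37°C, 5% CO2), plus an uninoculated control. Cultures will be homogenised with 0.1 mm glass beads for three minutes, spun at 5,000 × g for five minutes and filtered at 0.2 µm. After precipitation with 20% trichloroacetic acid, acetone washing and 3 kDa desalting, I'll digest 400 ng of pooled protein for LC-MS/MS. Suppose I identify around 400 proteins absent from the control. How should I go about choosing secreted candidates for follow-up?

Let's follow one bacterium through the procedure. For 24 hours it grows, releasing some proteins into the broth while keeping most inside. At that point we have the separation we want. Then we add 0.1 mm glass beads and homogenise for three minutes, which is a standard way to break Gram-positive cells. Its wall ruptures, and ribosomal proteins, chaperones and metabolic enzymes spill into the medium. The spin and filter remove surviving cells and large debris, but the released proteins pass through and precipitate alongside the secreted ones.

How much breakage would matter? If secreted protein amounts to roughly a few percent of cellular protein, breaking just a few percent of the cells would rival it. Bead beating should break far more, and even gentle agitation with beads would leave us doubtful. The uninoculated control cannot expose this, because it contains no cells. Our 400 identifications would therefore most likely be dominated by cytoplasmic proteins.

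We could filter that list for signal peptides and obtain plausible exported proteins, but we would not know whether they had been released before homogenisation. We would be on especially weak ground calling enolase, GAPDH or EF-Tu unconventionally secreted, because lysis predicts exactly those hits.

So we should change the harvest before choosing candidates. We spin the intact cultures promptly, filter the supernatant and then precipitate it, scaling up the volume if the yield is low. We bead-beat only the washed pellet, as a cellular reference, and keep the three cultures separate. Then we prioritise proteins consistently enriched in supernatant over pellet, well beyond ribosomal markers of natural lysis. Among those, proteins with a cleavable signal peptide and no membrane or wall anchor come first, with lipoproteins and LPXTG proteins listed separately as possibly shed. Finally, we rank by functional interest and confirm the best in fresh supernatants.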